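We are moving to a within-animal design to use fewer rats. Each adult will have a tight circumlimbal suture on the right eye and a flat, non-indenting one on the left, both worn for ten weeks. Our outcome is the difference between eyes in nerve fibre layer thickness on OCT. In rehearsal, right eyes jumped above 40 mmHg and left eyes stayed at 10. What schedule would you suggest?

Change the left-eye fit before scheduling scans. Flat loops can raise pressure to 20 mmHg or more after three to five weeks, even in adults with normal postoperative readings. Pairing cannot correct this, because you would be subtracting one injured eye from another and underestimating the damage.

Tie the left loop so loosely that its exposed segments stand visibly clear of the conjunctiva once the knot is finished. Retie it if they lie flat, however easily forceps pass. The necessary clearance is unknown, so photograph some pilot loops and reproduce those that keep pressure normal for five weeks or longer.

Scan at baseline, midway and week ten, but take awake pressures in both eyes weekly at one time of day. Decide beforehand that a pair counts only if, for instance, at least 80% of left-eye readings are under 20 mmHg, provided that suits your baselines. Plot each eye separately, since a difference between eyes can conceal a rising control. Report rejected pairs and budget extra rats, because some loose loops also fail.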